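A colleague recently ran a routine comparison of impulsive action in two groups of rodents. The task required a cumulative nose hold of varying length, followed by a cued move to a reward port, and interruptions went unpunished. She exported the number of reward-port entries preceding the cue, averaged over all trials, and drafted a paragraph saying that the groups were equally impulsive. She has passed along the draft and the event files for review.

The draft claims more than the analysis supports. At most, it can say that completed premature responses did not detectably differ. An animal that repeatedly starts to leave and catches itself gets a perfect score in this export, although such false starts usually make up most premature responding.

The essential revision is to recover them from the hold-port timestamps. She should label each pre-cue exit as an initiation if the animal promptly returns without visiting a reward port, or as a false alarm if it enters one before the cue. Limits for sensor noise and disengagement should be chosen without knowledge of group. Each count, divided by the animal's trials with correction trials omitted, then becomes an outcome of equal standing.

Averaging over all holds is a further weakness, because plentiful short trials can swamp a difference at long ones. She should fix a split before rerunning the comparison and test the interaction of group with hold length.

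The groups may still look similar, since initiations are not guaranteed to be more sensitive. Both results belong in the paper either way.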